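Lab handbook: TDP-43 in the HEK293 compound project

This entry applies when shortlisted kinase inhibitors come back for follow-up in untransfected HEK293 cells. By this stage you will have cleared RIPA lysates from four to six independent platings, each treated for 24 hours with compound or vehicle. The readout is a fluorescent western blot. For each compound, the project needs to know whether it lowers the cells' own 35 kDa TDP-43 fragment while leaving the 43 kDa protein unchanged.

1. **Probe with Abcam ab57105.** This decision matters more than any other here. Proteintech 10782-2-AP looks suitable because it is polyclonal and its immunogen overlaps the fragment, but it can reveal the parent protein alone in resting cells. A compound that removes over half the fragment would then be discarded as inactive. Good performance in stressed or transfected cells does not establish sensitivity at basal levels.

2. **Try both antibodies on vehicle lysate first, and repeat this for new lots.** The preference comes from a single laboratory's neural cells, and experience elsewhere is mixed, so it needs confirming in HEK293 cells.

3. **Separate equal protein on a 4–12% gel and wet-transfer to PVDF.** Block, incubate with primary at 1:1,000 overnight at 4°C, and detect ab57105 with a near-infrared anti-mouse secondary. Include a loading control. Keep to PVDF because performance on nitrocellulose is not established.

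4. **Record a normal and an overexposed image.** The fragment is far fainter than its parent. Take each band's value from raw data in which that band is unsaturated, and check for spill from 43 kDa, which would inflate the fragment reading.

5. **Inspect the vehicle lanes before scoring compounds.** Their fragment signal must be able to fall by more than half and stay measurable. If it is missing, suspect the antibody before deciding that there is no cleavage. Extra exposure brightens background too.

6. **Subtract local background and calculate three ratios.** Express full-length/loading control, fragment/loading control and fragment/full-length relative to vehicle. Matching changes in the last two argue against an artefact of the denominator.

7. **Verify the band when cells are available.** Size alone does not prove identity. TDP-43 knockdown should deplete it, and a caspase-generated band should strengthen with staurosporine and weaken with Q-VD-OPh.

8. **Log hits as lowering the soluble fragment.** Cleared lysate cannot tell you whether less was made, more was degraded or more went into the pellet.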